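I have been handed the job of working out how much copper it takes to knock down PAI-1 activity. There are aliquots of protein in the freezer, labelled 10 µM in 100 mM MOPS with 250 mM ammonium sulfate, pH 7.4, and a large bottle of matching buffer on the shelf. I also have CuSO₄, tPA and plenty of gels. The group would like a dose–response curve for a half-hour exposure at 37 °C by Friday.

First I must get the ammonium sulfate down to 100 mM, just as the copper goes in. Reaching for the matching buffer would keep the protein stable against the very treatment I am testing. I would be moving the midpoint from around 150 µM to somewhere past 1000 µM, off the end of my series.

So the thawed aliquot stays on ice, undiluted. Each tube gets 30 µL of 17 mM MOPS with pH-corrected copper, and 20 µL of protein starts the clock. I want final copper at zero and 5–1000 µM, with pH 7.4 when warm. At 30 minutes I will add tPA to match the PAI-1 mole for mole, then run a non-reducing gel.

My denominator is the warmed copper-free tube, since perhaps a quarter of the activity will go anyway. I will subtract background, take the ratios and plot them against log copper.

Those midpoints are thinly supported, and I cannot assume sensitivity returns on dilution, so I will run a 250 mM series alongside. If both look flat, I will recheck my salt arithmetic before adding copper.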